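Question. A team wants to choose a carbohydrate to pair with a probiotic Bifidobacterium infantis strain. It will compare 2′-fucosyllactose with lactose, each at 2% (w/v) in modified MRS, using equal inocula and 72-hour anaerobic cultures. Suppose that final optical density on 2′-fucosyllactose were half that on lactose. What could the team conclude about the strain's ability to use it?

Model answer. Each substrate is tested only in abundance, but output often tops out at an intermediate input. In flies, a hotter shock synchronizes heat-triggered DNA replication less well than a milder one, probably through uneven recovery. If sugar similarly overshoots here, the team could reject a good partner for its strain.

It could conclude only that yield was lower at 2%. In at least one strain, biomass declines at high 2′-fucosyllactose concentrations, for unknown reasons, by nearly enough to explain such a gap. Before inferring poor utilization or acid inhibition, the team should titrate both sugars from 0.2 to 2%, including 0.4, 0.6 and 0.8%, follow triplicate curves for 72 hours, and compare independently confirmed peaks.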